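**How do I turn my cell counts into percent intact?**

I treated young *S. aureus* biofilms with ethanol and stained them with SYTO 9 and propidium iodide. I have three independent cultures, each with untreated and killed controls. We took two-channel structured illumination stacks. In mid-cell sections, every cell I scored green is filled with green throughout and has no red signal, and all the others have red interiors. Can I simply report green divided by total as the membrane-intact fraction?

**Best answer**

Yes, that calculation is right for your data.

It goes wrong when the green count includes empty cells. SYTO 9 binds at the cell edge as well as to nucleic acids, and propidium iodide (PI) does not remove it there. A damaged cell that has apparently lost its nucleic acids can thus show a green outline and no red. In widefield images it looks healthy, so percent green is only an upper limit on survival.

Your sections resolve the interiors, however, and every green cell is filled. There are no hollow cells in your count to correct for. You also describe no red shells around green centres, which would suggest extracellular nucleic acids and could bias counts the other way. Go ahead as usual.

1. Confirm that the untreated controls are mostly green and the killed controls have red interiors.
2. Use fields chosen without regard to colour, and apply consistent thresholds. Count each cell once, even when it spans several slices.
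3. For each culture and condition, add up the green cells and the red cells across fields. A red interior counts as red even if its edge is green.
4. Calculate percent intact as 100 × green/(green + red). The remainder is percent damaged.
5. Show the three culture values with their mean and standard deviation, alongside the controls. Your sample size is three, since fields from one culture are not independent replicates.
6. Label the result "membrane-intact cells as a percentage of cells imaged", and state your scoring rule. Add colony counts if you want to claim survival, because an intact cell may still be unable to grow.

Reports of green outlines are qualitative and vary between labs, so look at the interiors again whenever you change strain, treatment or dye concentration. For this experiment, your existing counts will do.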